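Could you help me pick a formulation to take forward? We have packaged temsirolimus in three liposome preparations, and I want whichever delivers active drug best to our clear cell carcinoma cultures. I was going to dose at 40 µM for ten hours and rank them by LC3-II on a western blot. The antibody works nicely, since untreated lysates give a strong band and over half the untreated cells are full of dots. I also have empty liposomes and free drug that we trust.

Ranking by the strongest band could select your worst formulation. Your baseline suggests high autophagic flux, and in such cells active drug can deplete LC3-II within hours because clearance accelerates more than formation.

Start by establishing the direction with trusted free drug at ten hours, keeping medium and subconfluent density fixed. The evidence for depletion is limited to one line at high dose, so yours may differ. Use at least three independent runs to define a treated-to-vehicle range.

Next, test each preparation against its empty liposomes, with and without 40 µM chloroquine. Measure LC3-II relative to actin, the punctate fraction and viability. If free drug lowers LC3, count a preparation as active when it gives a comparable fall, chloroquine prevents that fall, and phospho-S6 is lost without chloroquine. Retest any that leave LC3 unchanged or higher. Discard runs where free drug fails or chloroquine alone causes no accumulation.

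Then rank the active preparations by a dilution series of phospho-S6 relative to total S6, because a saturating dose can hide differences in delivery.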